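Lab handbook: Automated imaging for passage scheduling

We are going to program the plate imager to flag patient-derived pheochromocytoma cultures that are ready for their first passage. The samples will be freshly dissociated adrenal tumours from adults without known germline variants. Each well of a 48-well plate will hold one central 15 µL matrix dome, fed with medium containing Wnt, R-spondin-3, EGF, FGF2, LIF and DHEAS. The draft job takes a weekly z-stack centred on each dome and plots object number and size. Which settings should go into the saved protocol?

The field of view is the setting that matters most. In these first platings, organoids emerge outside the matrix, so a stack confined to the dome could report a growing culture as stalled.

1. Tile each well wall to wall at 4×, through the floor and the dome's depth, so that all growth is captured.
2. Scan at plating and save the dome outline. This defines inside and outside, and identifies starting aggregates to exclude.
3. Report outside organoids, inside organoids and dense clusters separately, with one fixed size threshold. The interior cells often contract into a cluster, which software could mistake for a huge organoid.
4. Keep scanning weekly, allowing five to nine weeks to passage. Outside growth can show from about two weeks, but that timing comes from one culture and donors can be slower.
5. Draw medium gently from clear spots and inspect it before disposal, so that feeding does not remove what you are tracking.
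6. Base the passage flag on whole-well growth, and have it instruct the operator to collect medium, floor rinse and dome, keeping both organoids and clusters.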